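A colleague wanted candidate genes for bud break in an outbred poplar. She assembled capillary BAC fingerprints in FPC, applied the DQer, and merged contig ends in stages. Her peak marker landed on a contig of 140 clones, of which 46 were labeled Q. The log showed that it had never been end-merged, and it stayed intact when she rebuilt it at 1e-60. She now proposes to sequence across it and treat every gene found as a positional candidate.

The gene list should wait, because part of this contig could come from elsewhere. Its questionable (Q) clone fraction is 46/140, or 33%, well above the roughly 20% that warrants inspection.

Neither of her checks clears it. Strong band sharing, possibly from repeats, can fuse unrelated regions before any end-merging. The DQer merely tries tighter cutoffs, and such fusions frequently hold even at 1e-60.

She should sequence BAC ends along the contig, mask repeats, and align them to the poplar reference. Usable pairs map uniquely, face the right way, and lie within about two mean insert lengths. Two or more clones on each of two chromosomes establish a chimera, and widely separated clusters on one chromosome also need attention. If it is chimeric, she should cut it according to those placements and take candidates from the piece at her locus. A lone stray clone can simply be removed.

The 33% alone cannot justify cutting, since this warning has a mixed record across labs. She can test it by ranking her other contigs by Q fraction and anchoring the top ones alongside random low-Q controls.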